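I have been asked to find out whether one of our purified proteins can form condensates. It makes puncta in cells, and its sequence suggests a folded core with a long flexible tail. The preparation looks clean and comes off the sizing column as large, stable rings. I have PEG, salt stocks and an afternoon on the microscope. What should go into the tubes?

Those rings may tie up the flexible regions, so PEG could simply clump them even if free subunits can condense. I need to disassemble them first. I'll titrate urea and take the lowest concentration at which light scattering shows dissociation while circular dichroism shows a surviving core, perhaps 3 M. If the core unfolds first, this won't work. The protein gets urea before PEG and salt, and the final sample must retain that concentration. I'll also image an assembly-defective mutant without urea, since droplets there would point to disassembly rather than denaturation.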